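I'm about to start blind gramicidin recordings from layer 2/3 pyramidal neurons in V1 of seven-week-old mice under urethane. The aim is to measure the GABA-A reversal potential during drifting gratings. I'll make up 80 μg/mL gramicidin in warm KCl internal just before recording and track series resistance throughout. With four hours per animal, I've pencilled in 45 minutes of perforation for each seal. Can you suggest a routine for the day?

Your combination of a living mouse and fresh, warm 80 μg/mL gramicidin calls for a much shorter wait. Successful patches in this preparation reach roughly 50 MΩ within 10 minutes. Experience suggests that those still above 100 MΩ then won't become usable, so your schedule probably loses 35 minutes per failure.

1. Warm the internal (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C. Add gramicidin A from a 4 mg/mL DMSO stock to 80 μg/mL, vortex for 40 seconds, sonicate for 20, and back-fill.
2. Start a timer at gigaseal formation.
3. Record once series resistance is steady below 100 MΩ. If it is under that at 10 minutes but still dropping, let it settle.
4. Expect a reversal potential near −80 mV. A sudden, lasting move toward 0 mV signals rupture, whereas fast perforation alone does not.

Slow patches may simply get abandoned or lost before maturing, so this routine isn't proven to beat waiting. Use it as your default, and replace any pipette still above 100 MΩ at 10 minutes.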